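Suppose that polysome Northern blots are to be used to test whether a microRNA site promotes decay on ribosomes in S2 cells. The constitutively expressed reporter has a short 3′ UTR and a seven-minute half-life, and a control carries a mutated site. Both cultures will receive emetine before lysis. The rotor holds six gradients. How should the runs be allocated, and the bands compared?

Any allocation presumes that there will be bands to compare, yet the readout is a transient product whose source is never turned off. Under such conditions, unprocessed material predominates and intermediates can sit near background. Here, transcription will keep restoring full-length reporter, so both constructs may appear almost free of fragments. An effective site could then be dismissed as inactive.

The first run should therefore establish a brief transcriptional shutoff, about one half-life long, followed by ribosome arrest. Existing messages then pass into decay while no new ones dilute them. Give each construct three gradients: emetine alone, a three-minute shutoff before emetine, and a seven-minute shutoff before emetine. Use actinomycin D at 5 µg/mL, leave it in when adding emetine to 100 µg/mL, and harvest ten minutes later. Verify that the polysome profile is preserved.

Compare ratios of polysomal fragments to full-length RNA, expecting far fewer fragments from the mutant. Because the enrichment is deliberate, these ratios give neither decay rates nor steady-state levels. Select the interval with the best ratio and sufficient signal for the intact-site reporter, and fill the next rotor with three independent pairs, all treated on that schedule.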